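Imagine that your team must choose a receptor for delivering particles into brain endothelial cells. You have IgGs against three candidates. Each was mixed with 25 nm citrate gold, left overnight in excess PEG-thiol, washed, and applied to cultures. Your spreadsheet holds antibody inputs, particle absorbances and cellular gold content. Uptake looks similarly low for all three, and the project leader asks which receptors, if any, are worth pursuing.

Fasten each antibody to the gold through a sulfur-terminated PEG linker, and measure what remains before you rank anything. Your present samples may all be essentially the same PEG-coated particle. Adsorbed antibody can become undetectable after that long thiol treatment and washing, even though you added it first and never filled the surface. Competition from the thiol is the probable reason. With a linker, you can plan on keeping about half.

Here is how you do it. Let each IgG react overnight with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate, at 2.5 linkers per protein, in HEPES-buffered saline at pH 8.6. Offer bare gold about ten antibodies per particle for two hours, titrating to avoid aggregation. Follow with excess 5 kDa methoxy-PEG-thiol overnight. Do all of this at 4 °C, and then wash in the centrifuge.

Now, laboratories have not all found the same thing, so see for yourselves. Carry each unmodified IgG along too, and assay supernatants from before and after the PEG step.

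Next you need two quantities. Particle concentration comes from absorbance at 450 nm, with an extinction coefficient of about 1.1 × 10⁹ M⁻¹ cm⁻¹. Protein mass comes from a gel. Treat the washed particles with DTT, give them 15 minutes in SDS at 95 °C, sediment the gold, and run what is left on SDS-PAGE with fluorescent staining. Anticipate around 1.2 µg from 10¹² linked particles, and bring standards with and without PEG, since it moves the bands.

Convert that mass to moles, divide by moles of particles, and you have antibodies per particle. If you see no band, claim only that there is less than your dimmest visible standard.

Then repeat the uptake experiment with PEG-only gold as the baseline. Use the cells themselves, because soluble receptor can be too forgiving of weak binders. Only then do you have grounds for dropping a candidate.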